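A hasty reader, seeing catalase weaken honey's antibacterial action, would assign the entire loss to the honey's peroxide, which the enzyme destroys. But catalase can also relieve inhibition by methylglyoxal, a separate ingredient, so the subtraction can flatter peroxide.

Removing peroxide from developing petals with repeated iodide doses invites a similar mistake. The superoxide signal rises too, and nobody knows why. Either oxidant might explain the resulting cell shapes. The chemistry differs, but each experiment changes more than it claims to.

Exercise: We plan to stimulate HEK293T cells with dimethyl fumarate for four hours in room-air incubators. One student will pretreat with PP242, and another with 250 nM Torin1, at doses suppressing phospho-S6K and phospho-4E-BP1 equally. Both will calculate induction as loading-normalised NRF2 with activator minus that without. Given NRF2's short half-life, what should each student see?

Solution: Each student equates a reagent with the removal of one activity. Matching that activity leaves the reagents' other effects unmatched, and these also enter the subtraction. If PP242 behaves like catalase, suppressing an additional contributor, its user will overestimate mTOR's importance.

The analogy cannot tell us which drug will misbehave. That is an empirical point: in HEK293T cells, PP242 can eliminate induction that persists under Torin1, rapamycin or starvation. A short half-life thus does not make mTORC1 indispensable, and the students may get opposite answers.

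Because laboratories report mixed outcomes, they should check side by side, adding rapamycin at 20–100 nM and starvation, and testing each induction directly against vehicle. If both active-site inhibitors block it, they should seek genetic confirmation of mTOR's role. If PP242 stands alone, they should report a probable off-target effect and propose no mechanism downstream of mTOR.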